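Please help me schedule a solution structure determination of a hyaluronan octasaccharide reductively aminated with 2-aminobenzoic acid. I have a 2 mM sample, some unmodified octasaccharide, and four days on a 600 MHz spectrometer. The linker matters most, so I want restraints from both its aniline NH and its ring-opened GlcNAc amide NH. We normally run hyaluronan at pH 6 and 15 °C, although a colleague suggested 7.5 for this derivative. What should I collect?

A structure calculated straight from either pH could leave the label poorly placed for lack of aniline NH restraints. That proton apparently exchanges through protonation even in mildly alkaline water. The sugar amide, meanwhile, withstands more base than standard rates imply, so plan around pH 9.4, even though you might expect the amide to be gone by then.

1. Make up the labeled sample in 95% H2O and 5% D2O.
2. On the first day, acquire 1D spectra at 15 °C from pH 6 to about 10. Use half-unit intervals up to 8.5 and quarter-unit intervals afterward. Do not shorten this range on the strength of a calculated exchange rate.
3. Identify the two linker NH signals, using TOCSY if needed, and judge them separately from the other amides. An exchange rate k contributes roughly k/π hertz of width, so 30 per second costs about 10 Hz. Run the NOESY at the pH that most favors the weaker signal. If it remains marginal, cool the sample and recheck.
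4. Obtain proton and carbon assignments at that pH and at pH 6. Negligible changes support one structure throughout the interval. Sizable changes warn that you may have characterized only the alkaline state.
5. Compare the pH 6 shifts with those of your unmodified octasaccharide, keeping that reference out of base because it can epimerize or degrade. Use established conformations for residues that match.
6. Collect three-bond couplings for the opened residue and fit them with its NOEs as an ensemble. Expect to need a handful of conformers.
7. Measure the NH shifts at several temperatures. A shallow aniline slope, around 3 ppb/K or less in magnitude, points to hydrogen bonding with the ortho carboxylate.

Only one compound underlies the figure of 9.4, and buffer or temperature may move it. Lower pH values may still give useful restraints, so let your own titration make the final choice.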